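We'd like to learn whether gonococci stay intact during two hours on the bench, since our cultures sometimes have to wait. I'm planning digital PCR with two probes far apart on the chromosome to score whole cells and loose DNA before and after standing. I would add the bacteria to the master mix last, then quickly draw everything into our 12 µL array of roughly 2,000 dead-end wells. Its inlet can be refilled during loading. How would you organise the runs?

Double-positive wells arise when a cell carries both targets into one compartment, whereas fragmented DNA mostly delivers them separately. The readout therefore reflects the cells' condition at partitioning. PCR reagents lyse gonococci, presumably by being alkaline, and adding the bacteria last still exposes them. Your premix may well produce damage that you would attribute to the bench.

Use the refillable inlet. Dilute the starting culture in fresh medium to around 100 CFU/µL, keeping that dilution for the later sample. Draw in 2.5 µL alone. Follow with 8 µL of reagents, comprising 5 µL of 2x master mix plus primers, probes, BSA, Tween-20 and extra polymerase. Add oil immediately, then cycle with an initial 10 minutes at 95°C. Include supernatant spun at 1,000 × g for 15 minutes as your free-DNA reference, and expect traces of free DNA even in fresh cultures.

This order yields counts in line with the cells loaded. To see whether it actually gains you anything over quick premixing, compare replicates from one culture at equal input. Run both bench time points with the bacteria loaded first.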